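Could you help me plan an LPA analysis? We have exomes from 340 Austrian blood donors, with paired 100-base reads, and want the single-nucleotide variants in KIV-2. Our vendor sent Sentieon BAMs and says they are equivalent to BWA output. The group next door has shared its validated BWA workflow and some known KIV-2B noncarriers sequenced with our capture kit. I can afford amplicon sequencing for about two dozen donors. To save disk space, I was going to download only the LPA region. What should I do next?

KIV-2 units are much longer than your reads and nearly identical to one another, so variants are found by pooling their reads on one unit. Neighboring kringles are also very similar, and the first genome alignment decides which reads enter that pool. Realignment cannot recover reads placed elsewhere, while wrongly included reads create false variants.

1. Download everything, because remapping is your most important step. Obtain raw reads, or group each entire BAM by read name and convert it to paired FASTQ. Map all reads to the whole genome with your neighbors' exact aligner, version, options and reference. An LPA slice would preserve the vendor's selection.

   Even a supposedly equivalent pipeline can cost around twenty points of F1, the accuracy score below. The evidence is thin and does not separate software from settings or reference. You can process a subset both ways, and skip remapping the rest only if the calls match.

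2. Count LPA reads containing the short motif spanning the T allele at position 86 of KIV-3 exon 1. Call donors KIV-2B carriers if they exceed the noncarriers' mean plus two standard deviations. The marker is imperfect and established only in Europeans.

3. Extract with strict repeat boundaries and keep multimapping reads. Take the whole repeat for carriers. For others, omit the first-exon region of the KIV-2B unit, the third copy in transcription direction, which otherwise attracts foreign reads.

4. Realign to one unit and call variants down to about 1%. You will not learn which copy carries each variant.

5. Compare with repeat-specific amplicons, separately by subtype. From true positives, false positives and false negatives, calculate F1 = 2TP/(2TP + FP + FN).

6. Check that variants at exon 1 positions 14, 41 and 86 have similar fractions. If nearly every donor has them, suspect misassigned reads.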